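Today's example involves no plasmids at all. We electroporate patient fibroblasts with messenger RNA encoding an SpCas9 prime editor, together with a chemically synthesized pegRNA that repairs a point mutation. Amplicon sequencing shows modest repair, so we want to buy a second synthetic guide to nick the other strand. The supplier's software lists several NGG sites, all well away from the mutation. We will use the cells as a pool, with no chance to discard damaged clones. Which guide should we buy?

Before buying any, ask when each would cut. Those guides all recognize unrepaired DNA, so both strands can be nicked at once, which encourages indels. Delivering the editor as RNA leaves that problem in place. We want a PE3b guide, whose target appears only once the repair is written.

So write out the repaired sequence and scan the strand opposite the pegRNA protospacer for 20-base targets followed by NGG or NAG. Underline NAG. Ordinary SpCas9 reads it weakly, but sometimes well enough, and it roughly doubles your candidates. Keep sites where the repair creates the PAM or changes the protospacer, ideally within ten bases of the PAM. There is no minimum distance between these nicks.

Buy those first, and fill spare wells with NGG guides nicking 40–100 bases away. Evidence for NAG is thin, so sequence replicates against untreated and pegRNA-only cells. Why the second control? Because a dead guide looks beautifully clean. Among guides that improve repair within your indel limit, choose the best correction-to-indel ratio. If there are none, skip the nick.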